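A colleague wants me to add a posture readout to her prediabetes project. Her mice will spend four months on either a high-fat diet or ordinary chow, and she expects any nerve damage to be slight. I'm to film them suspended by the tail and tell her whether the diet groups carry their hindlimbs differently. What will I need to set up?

Mostly I need enough time on film. L-MPZ heterozygotes, with their mild inherited neuropathy, tend to bring their legs together only minutes into suspension. A quick clasping score would probably overlook them, and I should check for the same delay here.

I'll apply for six continuous minutes, flagging the heavier animals for veterinary review and stopping at distress. Using coded videos and predetermined landmarks and frames, I'll compare the groups' hindlimb angles at 1–2 minutes and at 4–5 minutes, my primary window.

Is this sure to work? No. Those windows come from one mutant, at ten weeks, on C57BL/6J, and even there the benefit over brief scoring isn't established by direct comparison. Scoring clasping and angle in my first 30 seconds will show whether the remaining minutes add anything. If the groups never separate, I'll report that without declaring their nerves healthy.

Late narrowing would send me to motor nerve conduction and the rotarod, for three five-minute runs at 20 rpm. Deficits would strengthen a motor explanation, although passive hanging and body weight could still matter. It's a reasonable first attempt, so I'll plan on six minutes.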